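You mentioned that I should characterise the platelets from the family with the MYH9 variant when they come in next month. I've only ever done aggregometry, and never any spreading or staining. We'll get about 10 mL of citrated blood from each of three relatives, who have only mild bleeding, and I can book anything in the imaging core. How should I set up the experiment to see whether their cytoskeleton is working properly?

I'd combine a blood smear, a spreading assay and clot retraction. MYH9 platelets often aggregate and spread fairly normally yet pull weakly, so you need a test of contraction. Practise twice on healthy blood, and run a healthy control alongside the family.

1. Keep the blood at room temperature and start within two hours. Get an optical or flow platelet count, since impedance counters miss giant platelets.

2. Air-dry several smears. Use Giemsa for platelet size, and myosin IIA immunofluorescence for the characteristic neutrophil aggregates.

3. Prepare platelet-rich plasma gently, at about 100 g for 10 minutes without braking, or let the blood settle. Your usual spin could lose the largest platelets with the red cells.

4. For retraction, match counts using autologous plasma, and add 1 U/mL thrombin, about 10 mM calcium and a few red cells to 300 µL in glass tubes. Photograph every 15 minutes for two hours at 37 °C. Include a control with 50 µM blebbistatin, and remember that larger platelets add mass at equal counts.

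5. Pellet the remainder with ACD and 1 µM PGE1 at 800 g for 10 minutes. Resuspend in Tyrode's at 10 million per mL and rest for 30 minutes.

6. Seed on coverslips coated with 100 µg/mL fibrinogen and blocked with BSA, adding 1 mM calcium and 0.05 U/mL thrombin. Fix at 15 and 60 minutes in 4% methanol-free PFA for 15 minutes, making spares.

7. Permeabilise for 5 minutes in 0.1% Triton, block, and stain with phalloidin plus myosin IIA or vinculin antibodies. Image about 100 cells per person by confocal, blinded, comparing actin organisation between cells of similar size.

If the core offers microposts or traction microscopy, book that too, as it measures force per platelet and copes with low counts. If confocal shows little, ask the core to measure packing on the 60-minute spares, since mild myosin inhibition can loosen it while shape and adhesion length look normal. Look for less actin intensity per bundle width and dimmer myosin IIA clusters by STED, and larger, sparser vinculin nanoclusters by STORM. An inherited variant may behave differently, so stain and image the control identically and check any difference against your contraction results. Should platelets be scarce, prioritise smears and retraction.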